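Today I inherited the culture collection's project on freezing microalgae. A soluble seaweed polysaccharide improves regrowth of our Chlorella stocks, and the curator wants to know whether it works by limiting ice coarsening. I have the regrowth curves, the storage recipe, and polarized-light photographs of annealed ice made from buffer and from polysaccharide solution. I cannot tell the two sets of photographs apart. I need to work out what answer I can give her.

What strikes me is that nobody photographed ice containing algae. Cells can alter how an additive behaves, so these pictures could miss inhibition that happens in our vials. Today I can say only that the polymer showed no detectable activity alone. The essential comparison is algae with polymer against algae without it.

1. I will make four samples: buffer, polymer in buffer, algae in buffer, and algae with polymer. The algae-only sample will reveal any simple obstruction of ice by cells.
2. I will wash the algae, equalize their counts, and use the recipe's polymer concentration. I will include our banking density and values on either side, since an effect in a dense suspension might not apply to our stocks.
3. I will release 6 μL from about 1.5 m onto a slide at −78 °C, then hold it at −8 °C for 20 minutes.
4. Using polarized light, I will take the mean size of each field's ten largest crystals as G, with at least three independent replicates.
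5. I will calculate G(algae + polymer)/G(algae) and G(polymer)/G(buffer). Cell-dependent inhibition requires the first to be clearly less than one and less than the second. The interaction in a two-way analysis of variance on log G tests their difference.
6. To cross-check, I will bring all four samples to 60% sucrose by weight, rapidly freeze 6 μL between slides, and photograph every two minutes for 50 minutes at −8 °C, watching for slower growth in the combination.

If only the combination works, I will tell her that inhibition occurs with algae and may help protect them, although causation is unproven. Polymer plus lysate would help show whether leaked contents are responsible. If it fails at banking density too, this mechanism becomes much less plausible. That could easily happen, as the idea rests on a single polymer in red cells.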